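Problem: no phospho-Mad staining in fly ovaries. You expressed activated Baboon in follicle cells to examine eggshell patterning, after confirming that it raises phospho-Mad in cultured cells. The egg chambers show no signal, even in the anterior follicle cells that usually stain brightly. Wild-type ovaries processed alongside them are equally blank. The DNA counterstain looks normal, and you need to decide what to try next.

Repeat the stain with fresh reagents. An overexpressed active receptor can erase a normal phospho-signal, probably by withholding a shared partner from the endogenous receptor, but that requires the transgene to be present. Your wild-type ovaries are blank too, which points to an ordinary technical failure. Co-expressing the shared receptor Punt would not address it.

Fix promptly after dissection, use a new primary antibody aliquot, and verify the secondary antibody and imaging channel. Once wild-type egg chambers show their anterior band again, stain both genotypes together and compare them as planned.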